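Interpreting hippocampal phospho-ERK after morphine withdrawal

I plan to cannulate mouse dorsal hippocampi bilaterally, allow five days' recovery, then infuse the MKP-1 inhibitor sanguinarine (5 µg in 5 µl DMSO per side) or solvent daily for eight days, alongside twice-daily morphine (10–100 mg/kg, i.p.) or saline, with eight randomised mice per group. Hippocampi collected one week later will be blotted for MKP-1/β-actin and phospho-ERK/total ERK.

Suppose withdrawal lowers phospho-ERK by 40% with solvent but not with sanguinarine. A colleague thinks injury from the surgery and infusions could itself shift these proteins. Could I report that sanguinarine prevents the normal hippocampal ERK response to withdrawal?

Your colleague's concern depends on how much damage the procedure does. Cannulation alone leaves a narrow scar, which your solvent groups reasonably cover. The infusions are much more serious. A mouse hippocampus occupies roughly 10–15 µl per side and usually receives about 0.5 µl of aqueous solution. You would deliver ten times that, as neat DMSO, eight times. Expect tissue destruction, ventricular leakage and gliosis lasting beyond collection. Reactive glia often have high phospho-ERK, and MKP-1 is stress-inducible, so injury could rival your 40% effect. Matching the solvent cannot show how intact tissue would respond.

Sanguinarine also arrives at roughly 3 mM, although it kills cultured cells at low micromolar concentrations. The decrease could therefore disappear because responsive neurons have died, regardless of MKP-1 inhibition.

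You couldn't report that it prevents the normal response, only that it altered phospho-ERK in probably lesioned hippocampi. Reduce the volume to 0.5 µl or less, infuse slowly in a mostly aqueous vehicle, and pilot much lower doses with neuronal and glial staining. Then confirm that vehicle-infused mice show the same withdrawal response as unoperated mice before testing the inhibitor.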